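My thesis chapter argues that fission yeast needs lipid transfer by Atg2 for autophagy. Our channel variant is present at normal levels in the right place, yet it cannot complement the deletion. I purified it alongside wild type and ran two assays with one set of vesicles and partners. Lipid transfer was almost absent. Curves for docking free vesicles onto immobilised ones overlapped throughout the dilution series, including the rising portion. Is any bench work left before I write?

No further experiment is needed for that argument. Trouble arises when a channel variant's tethering is weak or unknown, since failure to bridge membranes could then explain both poor transfer and poor complementation. Your overlapping docking curves remove that concern, particularly as they agree where protein is limiting. Plot docking and transfer side by side, state their shared conditions, and follow them with the complementation data. Go ahead and say that the results support a requirement for Atg2-mediated lipid transfer in autophagy, without adding a tethering caveat.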